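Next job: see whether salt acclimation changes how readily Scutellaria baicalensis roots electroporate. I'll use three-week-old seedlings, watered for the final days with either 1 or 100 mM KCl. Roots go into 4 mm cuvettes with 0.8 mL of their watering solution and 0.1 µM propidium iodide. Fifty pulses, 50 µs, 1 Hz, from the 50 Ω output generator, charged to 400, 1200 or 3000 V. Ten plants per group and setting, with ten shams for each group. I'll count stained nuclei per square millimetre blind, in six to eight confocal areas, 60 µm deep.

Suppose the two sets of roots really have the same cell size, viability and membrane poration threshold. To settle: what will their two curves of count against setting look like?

The cuvette shares the voltage with the generator's 50 Ω, so conductivity could matter. With 2 cm² of wetted electrode, its resistance is roughly 1,400 Ω in 1 mM KCl but 15 Ω in 100 mM, so it receives about 96% or 23% of the setting. Bath fields are therefore roughly 1, 2.9 and 7.2 kV/cm versus 0.23, 0.7 and 1.7. Shams cannot correct this, so I should pulse both groups in one low-conductivity buffer and measure the delivered voltage.

As planned, the curves will share a baseline, but the high-salt curve will rise at higher settings, making identical roots look more resistant to electroporation.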